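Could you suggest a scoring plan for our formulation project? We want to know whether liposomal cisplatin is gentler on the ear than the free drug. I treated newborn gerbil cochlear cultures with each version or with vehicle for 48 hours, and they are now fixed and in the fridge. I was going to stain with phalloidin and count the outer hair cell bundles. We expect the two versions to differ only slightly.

Add a myosin VIIa antibody before you mount anything. Cisplatin can leave a bundle standing after its cell body has gone, so phalloidin alone may credit you with dead cells. The excess is several percent in neonatal mouse cultures and needs checking in gerbils. If it differs between formulations, it could create or hide your small effect.

Take confocal stacks at matched locations and check, slice by slice, that each bundle has its own myosin-positive body. Score only those in all three arms, then express each formulation's mean as a percentage of the vehicle mean.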